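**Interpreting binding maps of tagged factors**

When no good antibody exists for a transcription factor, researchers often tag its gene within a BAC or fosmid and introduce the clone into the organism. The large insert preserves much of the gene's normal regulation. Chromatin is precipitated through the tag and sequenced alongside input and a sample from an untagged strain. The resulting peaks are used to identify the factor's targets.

Before naming targets, remove all peaks in the clone's native interval. Transgene reads align there regardless of insertion site, and suspect calls can fill the interval, making the factor's neighbors look like targets. The likely cause is dosage: multiplying both ChIP and input also multiplies their difference. An untagged strain lacks this inflation, while replicates simply repeat it.

Look up the clone's ends and count the peaks between them. Compare that count with equally long flanks and with N × L/G, where N is total peaks, L is clone length and G is mappable genome size. Build a motif from peaks elsewhere. Return an excluded peak only on independent grounds, such as a strong match near a clear summit, provided chance matches in the interval are uncommon. Then annotate genes, reporting the interval and each decision.

The supporting evidence is narrow, and real sites lacking motifs may be lost. Flagging can suffice where density and motif content are ordinary. Factors tagged at their endogenous locus need no such filter.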